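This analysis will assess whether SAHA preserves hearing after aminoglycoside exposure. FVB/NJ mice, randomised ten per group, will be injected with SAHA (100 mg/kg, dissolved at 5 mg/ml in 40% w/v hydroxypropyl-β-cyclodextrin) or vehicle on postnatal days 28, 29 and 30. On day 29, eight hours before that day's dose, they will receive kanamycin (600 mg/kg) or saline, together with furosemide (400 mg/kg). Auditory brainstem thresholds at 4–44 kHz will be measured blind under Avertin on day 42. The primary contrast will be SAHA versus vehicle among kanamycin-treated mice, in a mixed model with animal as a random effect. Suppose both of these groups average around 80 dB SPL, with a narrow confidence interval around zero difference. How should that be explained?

Hydroxypropyl-β-cyclodextrin dissolves SAHA by enclosing it in a hydrophobic cavity, which also extracts membrane cholesterol. At high doses it destroys outer hair cells. Delivering 100 mg/kg SAHA at 5 mg/ml requires 20 ml/kg of a 400 mg/ml solution, or 8,000 mg/kg cyclodextrin. One such dose can deafen mice, and every animal receives three, starting before kanamycin.

Thresholds near 80 dB SPL in both groups would therefore most likely reflect outer hair cell loss that the vehicle would cause regardless of kanamycin. Any protection against kanamycin would be hidden, however narrow the confidence interval. Toxicity from SAHA itself is a lesser concern, testable in the saline arms, and is not needed to explain this result. We expect both saline arms to have severely raised thresholds too.

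The null result will be treated as uninformative about protection. The experiment should instead use a cyclodextrin-free vehicle, such as a tolerated DMSO formulation, after confirming that vehicle-only mice hear as well as untreated littermates.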